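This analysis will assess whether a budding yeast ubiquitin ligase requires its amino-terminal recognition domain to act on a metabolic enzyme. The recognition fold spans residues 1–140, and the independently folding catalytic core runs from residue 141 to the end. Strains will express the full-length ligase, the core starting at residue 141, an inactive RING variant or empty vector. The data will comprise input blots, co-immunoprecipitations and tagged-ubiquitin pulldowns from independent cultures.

Compare the core directly with the full-length ligase at similar expression, scoring binding and ubiquitylation separately against the controls. Core constructs can exaggerate a domain's importance when they also discard a linker that helps bind substrate. Here the two folds abut, so the truncation removes only the recognition domain and the planned strains are appropriate. Preserved binding and modification will be reported as dispensability under these growth and expression conditions. As with any truncation, a loss will count as a requirement only after checks of self-ubiquitylation and a nearby start position.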